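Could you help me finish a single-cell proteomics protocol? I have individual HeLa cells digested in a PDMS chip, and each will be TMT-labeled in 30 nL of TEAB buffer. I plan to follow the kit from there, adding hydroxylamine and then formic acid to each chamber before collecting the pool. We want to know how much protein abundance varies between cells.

Swap the hydroxylamine for Tris. Following hydroxylamine with formic acid in PDMS can leave dark channels and bubbles that push your sample out of place.

After labeling, give each chamber 10 nL of 200 mM Tris, pH 8, and shake for one hour, since mixing on a chip is slow. Then add 40 nL of 10% formic acid, for 5% final. Your TEAB can stay.

This problem is known from only one platform, so try the sequence without cells first and confirm that the acid leaves the chambers clear.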